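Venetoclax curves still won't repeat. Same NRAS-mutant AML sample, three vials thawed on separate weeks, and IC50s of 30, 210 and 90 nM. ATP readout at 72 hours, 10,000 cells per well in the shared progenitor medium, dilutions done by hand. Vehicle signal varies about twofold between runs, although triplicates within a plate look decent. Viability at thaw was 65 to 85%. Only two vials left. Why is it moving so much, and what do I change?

Variable recovery after thawing is my best bet, given the viability and vehicle spread, because stress changes venetoclax sensitivity. Dilution error comes next, since triplicates from one series hide it. Cytokine-driven maturation over 72 hours could also shift BCL2 dependence.

Before thawing again, run three independent dilution series on MOLM-13 or another sensitive line. If they disagree, fix the dosing first. Use single-use stocks, dilute in DMSO with fresh tips, and keep final DMSO at 0.1%.

Then thaw one vial with DNase, rest two hours, remove dead cells and plate 10,000 live cells per well in your own fixed medium batch. Test 0.1 nM to 10 micromolar, reading separate plates at 0, 24 and 72 hours. If vehicle signal collapses by 72 hours, adopt 24 hours and confirm with the last vial.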